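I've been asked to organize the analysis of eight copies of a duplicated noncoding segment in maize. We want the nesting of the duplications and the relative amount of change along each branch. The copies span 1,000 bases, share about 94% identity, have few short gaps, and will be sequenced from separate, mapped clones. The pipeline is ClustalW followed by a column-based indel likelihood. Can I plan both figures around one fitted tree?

Reads from similar copies could be assembled into chimeras, but sequencing separate clones takes care of that. What holds my attention is that two different answers will rest on a model that treats a computed correspondence as certain. Errors in that correspondence get interpreted as real events, and they needn't damage both answers equally.

ClustalW decides which bases correspond, and it tends to use too few columns. Where it puts unrelated bases together, the model, limited to one insertion per column, has to tell a false story about their descent. I might then draw the wrong copies as products of the same duplication, believing that the gaps had improved my chances.

I'd have guessed that 94% identity was close enough, but it isn't. At this similarity ClustalW can wipe out the indel model's gain in topology, leaving it a little worse than treating gaps as missing. As it happens, its gain in normalized branch score can survive, at around 10%. I couldn't have deduced that split from the mechanism, but it means that each figure needs its own decision.

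I'll schedule two fits. The nesting figure will come from gaps as missing, and the relative-change figure from the indel model. Before the second fit I'll tabulate gap lengths, because mostly three-base gaps or a long tail would be counted as many events and spoil the branch-score benefit too. If the two trees disagree at a node, I'll mark it as uncertain in both figures.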